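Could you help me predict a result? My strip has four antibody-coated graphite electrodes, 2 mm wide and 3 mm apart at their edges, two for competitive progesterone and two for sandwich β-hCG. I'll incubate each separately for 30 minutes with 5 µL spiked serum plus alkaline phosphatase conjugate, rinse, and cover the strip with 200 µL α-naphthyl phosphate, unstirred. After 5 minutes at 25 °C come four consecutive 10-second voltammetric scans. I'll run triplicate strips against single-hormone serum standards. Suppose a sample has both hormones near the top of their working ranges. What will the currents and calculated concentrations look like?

Your two hormones are captured in separate drops, and rinsing removes unbound conjugate, so the first real opportunity for mixing comes when bound enzyme makes α-naphthol under the shared substrate. Some stays near its electrode and is oxidised, while the rest diffuses away. Your sample is a demanding case, because strongly producing hCG electrodes sit beside weakly producing progesterone ones. Stray naphthol would make progesterone read low.

To do that, it must cross 3 mm in about 340 seconds. With a diffusion coefficient of roughly 7 × 10⁻⁶ cm²/s, its typical travel, √(2Dt), is about 0.7 mm. The gap is over four times that, leaving the concentration at the neighbour well below 0.1% of that at the source. Even a twentyfold difference in signal would barely register. Flow could carry it further, but the movement from adding substrate dies away before much product exists, so just keep the strip level and still.

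Naphthol also keeps accumulating during the scans, giving the last electrode 30 seconds more, or about 10% extra time. That cancels if your standards use the same order and timing. Oxidation products that stick to the graphite remain local and matter little with one scan per electrode.

Expect low currents at both progesterone electrodes and high currents at both hCG electrodes, each matching its single-hormone standard. Both calculated concentrations should be close to the spiked values, with somewhat more scatter where the curves flatten near the top of their ranges.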